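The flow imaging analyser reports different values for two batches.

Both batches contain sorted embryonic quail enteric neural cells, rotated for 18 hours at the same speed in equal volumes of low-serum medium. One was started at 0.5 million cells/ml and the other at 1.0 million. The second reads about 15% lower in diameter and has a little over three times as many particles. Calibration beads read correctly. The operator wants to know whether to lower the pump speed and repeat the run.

Such readings can arise in the culture itself, when a dense suspension divides its cells among many smaller aggregates. A poorly adhesive coat of crest cells restricts growth without guaranteeing one final size. Crowding may start more clusters, which use up the free cells and then seldom merge, although this explanation is untested.

Before blaming breakage in the pump, check the cell balance. Since division is negligible, multiply the density ratio by the dilute batch's mean cubed diameter over the dense batch's. With similar packing, incorporation and distribution shape, that is about 2/0.85³, or 3.3, which fits the count. A much lower count would suggest dead or unincorporated cells.

Breakage also conserves cells, so examine unpumped samples at 20× under phase contrast, recording small and loose clusters too. If the size difference is already there, it arose in culture. Confirm this across independent preparations, because the supporting evidence is narrow. For comparable batches, count cells after recovery from sorting and start each at about 0.3 million cells/ml.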